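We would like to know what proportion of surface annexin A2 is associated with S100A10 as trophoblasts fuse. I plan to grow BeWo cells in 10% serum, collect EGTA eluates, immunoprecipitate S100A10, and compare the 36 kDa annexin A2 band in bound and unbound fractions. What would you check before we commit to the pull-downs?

A plasmin inhibitor is the tempting safeguard, but on serum-grown HUV-EC-C cells it leaves annexin A2 clipped, as does chymostatin alone. After stripping, the pair protects the surface protein while increasing release. Trophoblasts may differ, and clipping could skew your proportions. Blot eluate beside post-elution lysate with a C-terminal antibody. If shorter forms appear, compare 24 hours of no inhibitor, 30 µM chymostatin, 0.66 µM α2-antiplasmin, and both, examining eluate and medium. Do the pull-downs with the simplest treatment that clears surface fragments without release biasing the proportions.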